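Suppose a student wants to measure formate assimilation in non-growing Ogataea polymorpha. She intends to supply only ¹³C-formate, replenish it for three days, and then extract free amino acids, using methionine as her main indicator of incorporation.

**Why question the three days?** Non-growing Komagataella phaffii on formate loses free-metabolite label between days one and three, even when refed. Her yeast might too.

**Is methionine a suitable indicator?** No. It retains label in K. phaffii, masking the drop. She should follow serine, glycine and aspartate.

**How should she choose her harvest?** She should sample duplicates and unlabelled controls at 24 and 72 hours, each 2 hours after feeding. If neither shows label, she samples earlier. Clear, sustained labelling justifies 72 hours with identical feeding. A drop beyond scatter and measurement error means harvesting at 24.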